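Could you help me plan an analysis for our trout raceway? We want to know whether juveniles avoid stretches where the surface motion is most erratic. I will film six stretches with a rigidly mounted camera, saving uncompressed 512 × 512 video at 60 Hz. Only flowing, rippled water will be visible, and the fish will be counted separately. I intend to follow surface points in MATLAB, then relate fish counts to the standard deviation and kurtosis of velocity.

Set up PointTracker for water before anything else, with BlockSize [129 129], NumPyramidLevels 1 and MaxBidirectionalError 8. When water carries no distinct objects, the standard 31 × 31 window and three levels give large false jumps. These become velocity spikes, to which both your statistics are sensitive, so a stretch could look erratic because of the tracker. The wide window and single level together make such jumps less frequent. Allow extra computing time.

The threshold needs changing because the 0.25-pixel forward-backward limit used for solid objects would remove most of your tracks. Eight pixels works in practice, although it has not been shown to outperform values in between. It leaves you more tracks without making any of them more accurate.

Then proceed as follows.

1. Detect minimum-eigenvalue features on many frames spread through each recording.
2. Follow each feature for 32 frames forward and 32 backward from its seed frame.
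3. Apply one selection rule to all six stretches, and record whether incomplete tracks are kept. In insect footage, retaining only complete, filtered tracks can cut the velocity standard deviation by roughly a third and kurtosis by over half. What is lost may be error or real fast movement, and your water tracks could be affected too.
4. Put the positions in time order and calculate v(t) = x(t+1) − x(t) for each coordinate. Multiply by 60 if you want pixels per second.
5. Calculate the standard deviation and kurtosis of each component for each stretch, and plot the fish counts against them.

These numbers describe movement in the image, which can differ from the velocity of the water itself. Use the same water settings for every stretch, publish your selection rule, and frame the result as a relationship between trout numbers and visible surface motion.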